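Two peptide building blocks, one dyed with Cy3 and the other with Cy5, assemble into fibers. Exchange the dyes and they can appear to mix differently, even when few molecules carry one. Each dye probably disturbs its own building block in a different way.

Likewise, a light-driven ion pump that works in frog egg cells can give no current once a fluorescent protein is fused to its end. The tag may obstruct it or keep it from the surface. In both cases, the reporter changes the behavior being reported.

**Exercise**

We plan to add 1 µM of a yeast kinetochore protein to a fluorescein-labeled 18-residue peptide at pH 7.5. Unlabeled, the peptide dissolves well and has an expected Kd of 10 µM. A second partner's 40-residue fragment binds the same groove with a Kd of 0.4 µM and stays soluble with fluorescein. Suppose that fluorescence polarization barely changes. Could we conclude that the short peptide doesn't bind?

**Solution**

A modified molecule is answering for an unmodified one. Attachments bring bulk, charge or greasiness, which can remove old interactions and create new ones.

The short peptide corresponds to the building block or pump, and fluorescein to its reporter. Labeling can make a soluble kinetochore motif insoluble, for unknown reasons. There is also a problem that the parallels lack: even with a harmless dye, only about 9% would be bound. Either could make a real interaction look absent, so the conclusion is unsafe.

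The tracer need not be the peptide under study. Label the tighter partner, confirm its solubility and Kd, and mix 50 nM with about 0.43 µM protein to bind half. Titrate in the short peptide, unlabeled, to 200 µM. If it binds as expected, polarization should fall sigmoidally toward the free-tracer value. Fit the full competitive equilibrium to obtain its affinity.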